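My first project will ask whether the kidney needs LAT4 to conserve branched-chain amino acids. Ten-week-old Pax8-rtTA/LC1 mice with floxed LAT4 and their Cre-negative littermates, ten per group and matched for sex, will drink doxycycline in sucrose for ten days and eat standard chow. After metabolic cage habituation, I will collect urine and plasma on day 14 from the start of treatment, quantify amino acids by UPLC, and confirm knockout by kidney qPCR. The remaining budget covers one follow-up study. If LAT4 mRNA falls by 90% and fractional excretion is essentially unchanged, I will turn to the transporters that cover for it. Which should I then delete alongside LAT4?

The tempting partner is LAT2, which exchanges neutral amino acids across the basolateral membrane, or TAT1, which supports that exchange by recycling aromatic substrates. But choosing either assumes that normal excretion reflects compensation, which assumes that the tubules lacked LAT4 when I collected the urine.

Fractional excretion accounts for changes in filtered load, and both groups get doxycycline and sucrose, so neither worries me much. Sensitivity should be reasonable too: with reabsorption near 99%, losing just one percentage point would double excretion. A 90% fall in whole-kidney mRNA argues against widespread failure of recombination.

However, that measures the transcript, and transport depends on protein already in the membrane. Day 14 is only four days after doxycycline ends, and perhaps ten days after most cells lose the message. I don't know LAT4's half-life in the tubule. If it were five days, about a quarter of the protein would remain in recombined cells, and if it were ten, about half. Adult tubular cells divide too slowly to dilute it much. On standard chow, reabsorption has spare capacity, so that remainder could handle the filtered load. I could get exactly the predicted result even if LAT4 were indispensable and nothing covered for it.

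A double knockout would then spend my only follow-up on compensation I had never demonstrated. Waiting a few weeks costs little by comparison, since the deletion is permanent.

I won't choose a second gene yet, because residual LAT4 is too plausible an explanation for a negative result at day 14. I'll move the collection to about six weeks and check LAT4 protein in those kidneys. If the day 14 result is already in hand by then, the protein check comes before any new cross. Only normal excretion with the protein gone would justify a second deletion.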